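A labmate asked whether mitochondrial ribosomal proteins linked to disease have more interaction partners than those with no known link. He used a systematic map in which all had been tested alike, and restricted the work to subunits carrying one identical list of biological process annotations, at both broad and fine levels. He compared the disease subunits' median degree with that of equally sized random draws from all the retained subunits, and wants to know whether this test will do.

The test is suitable. Random draws mislead when disease genes are concentrated in different functions from the genes they are compared with, because each function has its own typical connectivity. That would be a real concern if he had set these subunits against the whole proteome, and he would then need controls assembled to have the same functional makeup.

Here every retained subunit has the same annotations. Any draw of the right size already has exactly the disease group's count for every term, so swapping genes to improve the match would change nothing.

He should go ahead with his ordinary permutation test. He can shuffle the disease labels 10,000 times, recalculate the median degree of the labelled group each time, and estimate p from the fraction of shuffles at least as extreme as the real value. He should report the difference in medians too, since a small family of proteins gives limited power. The conclusion applies to these subunits, and any association would not show that having more partners causes disease.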